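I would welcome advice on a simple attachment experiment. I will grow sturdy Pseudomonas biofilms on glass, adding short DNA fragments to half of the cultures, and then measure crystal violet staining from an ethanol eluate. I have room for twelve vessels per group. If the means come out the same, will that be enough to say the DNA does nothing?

No. In these biofilms, short DNA increases the dye left on the glass after ethanol, while the ethanol reading stays near the control's. Twelve replicates simply repeat that bias.

Keep all the vessels after reading the ethanol. Drain them, elute both groups with 10% v/v acetic acid for 1 hour, and read at 570 nm. This can expose about a twofold difference in residual dye. Compare the groups within each solvent, since solvent affects absorbance, and count cells independently before claiming more have attached. Report no effect only if both fractions match.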